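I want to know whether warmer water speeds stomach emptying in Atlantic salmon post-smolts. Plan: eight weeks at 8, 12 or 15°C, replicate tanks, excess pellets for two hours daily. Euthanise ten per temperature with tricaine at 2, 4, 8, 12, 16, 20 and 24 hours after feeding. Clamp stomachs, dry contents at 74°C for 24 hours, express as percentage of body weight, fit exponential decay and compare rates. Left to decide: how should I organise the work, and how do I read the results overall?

An exponential fit assumes that a constant fraction of the meal leaves each hour, whereas pellets may soften during an initial lag and then empty more steadily. That could bias the fitted constants. To reverse the temperature ranking, however, the curves would need very different shapes or would have to cross. A seven-degree rise should speed digestion by very roughly 1.5- to 2-fold, and seven sampling times will expose serious misfit. Residuals and half-emptying times read directly from the data provide a sufficient check.

Warmer fish will probably also eat more and be larger after eight weeks. Their stomachs could therefore hold more at a given hour despite emptying faster. Fitting a separate starting content for each temperature handles most of this. Larger meals and bodies can lower the fractional rate somewhat, but are unlikely to erase the effect across this range. The comparison describes acclimated fish feeding to appetite.

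The work needs 70 fish per temperature, or 210 in total. Stagger tank feeding so that sampling stays punctual, define time zero as the end of the meal, remove uneaten pellets and withhold the next meal until the 24-hour sample is taken. Spread each sample across replicate tanks, net quietly, then euthanise, weigh and clamp promptly. Dry the contents in preweighed dishes, confirming constant mass for the largest samples. Fit the untransformed percentages so that empty stomachs remain in the analysis, and compare rate constants with tank as the experimental unit.

The plan should answer the question as it stands. Report each rate constant, k, with its half-emptying time, 0.693/k, and the fitted starting content. The likeliest result is fastest emptying at 15°C, intermediate at 12°C and slowest at 8°C, with the two warmer groups possibly close. A higher k and shorter half-time in warmer water can be read as faster stomach emptying over this range.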